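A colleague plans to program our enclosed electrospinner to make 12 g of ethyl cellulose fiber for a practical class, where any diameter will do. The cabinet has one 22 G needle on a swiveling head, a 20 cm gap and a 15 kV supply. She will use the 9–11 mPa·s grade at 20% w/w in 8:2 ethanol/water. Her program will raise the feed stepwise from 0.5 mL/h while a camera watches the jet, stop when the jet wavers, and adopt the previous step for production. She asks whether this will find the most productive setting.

The stopping rule needs to change. It assumes that a jet that wavers at one rate will be worse at every higher rate, and this solution behaves otherwise. The cone becomes unstable and the needle clogs on the way to 10 mL/h, and the jet may still come and go at 30 mL/h. At 100–150 mL/h, however, the cone retreats into the needle, and at 150 mL/h the jet is continuous. Her program would quit long before reaching a setting that gives about 4 g in ten minutes, over a hundred times the output at 1 mL/h.

I would replace the ramp with this procedure.

1. Prepare the solution as planned, measuring the ethanol and water by weight.
2. Put the unit in a fume hood at about 25 °C and 40% humidity. Keep her needle, gap and voltage, and turn the head straight down. Sideways spinning gives clumps at 30 mL/h and barely formed pores at 150 mL/h.
3. Program ten minutes each at 1, 30 and 150 mL/h. Let the camera record, but do not let a ragged second run cancel the third. Check that the pump does not stall at full speed.
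4. Dry and weigh each deposit, then examine it under a microscope. Expect to recover around half the polymer fed at the middle rate and four-fifths at the highest.

The fast fibers will be porous, somewhat weaker and roughly 6 μm across instead of 3.5 μm, which suits a class with no size requirement. Steadiness over hours is unproven, so she should watch the production run.

If 150 mL/h gives a steady jet and separate, unbeaded fibers at about 80% recovery, she should try extending it toward her 12 g. A wet or fused mat calls for a recipe check and a run at 100 mL/h. If that fails too, she should feed slowly.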